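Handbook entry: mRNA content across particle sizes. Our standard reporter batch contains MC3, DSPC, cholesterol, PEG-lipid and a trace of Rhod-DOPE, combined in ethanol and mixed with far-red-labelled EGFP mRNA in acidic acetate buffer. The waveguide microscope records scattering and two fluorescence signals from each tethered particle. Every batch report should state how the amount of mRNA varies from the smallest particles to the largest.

The negatively charged Rhod-DOPE is present while MC3 is positively charged. It probably gets trapped inside like the RNA, so expect rhodamine to track volume. Treating it as a shell marker exaggerates size differences.

1. Record scattering in 0–30% iodixanol, normalize to silica beads of known size, and fit radius and refractive index with a Rayleigh–Gans–Debye model. This keeps sizing independent of the dye.
2. Reject poor fits and sizes where scattering stops rising, because those radii are unreliable.
3. Correct both scattering and fluorescence for field decay, which dims large particles. Divide fluorescence by the particle average of exp(−z/d), with height z and intensity decay length d.
4. Analyze empty particles separately, since they distort cargo fits.
5. Fit log intensity against log radius. Slopes near 3 in both colours indicate uniform loading, with nearly constant mRNA/rhodamine.
6. Repeat with labelled PEG-lipid. A slope near 2 shows that you can detect area scaling.

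Recheck new formulations, because the evidence covers one ionizable lipid and the charge explanation remains untested.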